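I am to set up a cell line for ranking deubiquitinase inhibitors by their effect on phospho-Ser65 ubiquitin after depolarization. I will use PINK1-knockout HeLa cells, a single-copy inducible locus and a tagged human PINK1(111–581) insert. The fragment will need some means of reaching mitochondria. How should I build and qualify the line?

The usual worry would be background from endogenous PINK1, but the knockout disposes of that.

What bothers me is the word "reaching". Arrival is easy to demonstrate, and it flatters any component that has more to do afterwards. Algae stored in darkness can keep a healthy fluorescence ratio with no measurable photosynthetic electron transport, because the ratio never tests sustained work under light.

My version of that ratio would be a strong mitochondrial PINK1 band. I could approve a silent line and then discard every inhibitor as ineffective.

A direct outer membrane anchor invites this. OPA3-anchored PINK1 can build up with no detectable ubiquitin or Parkin phosphorylation, depolarized or not, probably because it misses the TOM import complex. Other groups do see Parkin recruitment with anchored fusions, so I need evidence from my own cells.

I'll use an HSP60 presequence for delivery through TOM, and keep everything from Ile111, preserving the predicted helix that packs against the C-terminal extension. Before screening, I'll require a clear rise in phospho-ubiquitin over vehicle after three hours in 10 µM CCCP, with wild type and kinase-inactive D384A alongside.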